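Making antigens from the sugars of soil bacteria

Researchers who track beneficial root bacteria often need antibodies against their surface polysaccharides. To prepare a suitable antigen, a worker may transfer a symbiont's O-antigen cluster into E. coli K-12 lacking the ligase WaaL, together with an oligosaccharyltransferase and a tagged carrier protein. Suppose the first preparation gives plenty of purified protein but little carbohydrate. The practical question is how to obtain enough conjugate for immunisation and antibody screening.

Growing more culture is tempting, but the host deserves attention first. K-12 lacks its own O-antigen because wbbL is disrupted. The rest of that cluster is still present, and it can hamper glycosylation with a foreign sugar even in a ligase mutant.

Begin by checking the genotype and measuring conversion in the existing strain. Probe an unsaturated blot for the tag, subtract background, and divide the signal of the entire ladder by that of the ladder plus the unmodified band. A true ladder binds glycan-specific serum and is absent when the transferase is omitted. Also immunostain a ligase-positive host carrying the cluster, which shows whether the polysaccharide is made at all. Some combinations glycosylate most of their carrier in a waaL-only strain and need no further engineering.

When conversion is low, try removing the five genes from wbbH through wbbL by Lambda Red recombination, followed by marker excision. Spare wecA and other genes needed for initiation or precursor supply. Introduce the same plasmids into both strains and treat them alike. A reasonable starting point is 1 mM IPTG at an OD600 of 0.6-0.8, followed by 10-12 hours at 30 °C. Then repeat the blot.

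The reward can be large. For Klebsiella O2 galactan transferred by PglL, expect something like ten times as much conjugated sugar. How widely this applies is uncertain, and a symbiont's glycan may respond differently. Competition for precursors and disturbance of lipid-linked intermediates are possible explanations, but neither is established. The deletion may do nothing in hosts with other native clusters, and it can harm a pathway that borrows one of the lost enzymes.

Finally, determine purified conjugate sugar per litre, since a strain that simply makes less carrier can show a better percentage. Choose columns from pilot yields in the strain you will actually use. Should conversion remain poor, turn to glycan supply and the balance between transferase and carrier expression.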